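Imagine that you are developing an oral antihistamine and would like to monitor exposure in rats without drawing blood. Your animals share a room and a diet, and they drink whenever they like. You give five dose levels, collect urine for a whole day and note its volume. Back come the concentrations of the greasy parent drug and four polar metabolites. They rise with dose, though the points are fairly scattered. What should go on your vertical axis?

A full day's urine from animals living alike has probably had much of its dilution averaged out already. The scatter you see may come from absorption, metabolism or the assay. Multiply by volume and you keep all of that, while adding error from urine left on the funnel. Most of your analytes could get worse, particularly the parent. Even the polar ones may pick up only a few hundredths of R², or slip backward.

So begin with concentration. The evidence here is narrow, which is why you test each analyte yourself. First see whether volume shifts with dose, because then multiplying changes your signal too. Next, log the detected concentrations and the volumes, center both within dose groups, and regress concentration on volume. Pure dilution gives minus one. You need a slope below minus one half just to reduce the log scatter.

Finally, fit both measures against dose and bootstrap rats within groups. Unless amount convincingly improves R², leave concentration on that axis. If you later need a mass balance, use amounts regardless.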